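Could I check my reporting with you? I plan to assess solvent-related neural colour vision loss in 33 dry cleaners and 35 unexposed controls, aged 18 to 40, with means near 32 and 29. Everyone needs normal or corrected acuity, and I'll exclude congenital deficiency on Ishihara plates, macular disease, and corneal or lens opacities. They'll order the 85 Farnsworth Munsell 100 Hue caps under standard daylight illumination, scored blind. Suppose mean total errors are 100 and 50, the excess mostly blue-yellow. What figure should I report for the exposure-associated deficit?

The signal begins as daylight reflected from the caps, which is the same for both groups. It then crosses the cornea and lens, where some blue light is absorbed. Excluding opacities does not exclude a clear but yellowed lens, so optical filtering could in principle imitate a neural blue-yellow loss. To double the error score, however, it would need to resemble several decades of ageing. These groups differ by three years, at ages when scores change slowly, so a rough allowance is a few points out of 50. Marked solvent-induced yellowing in young, screened lenses is not strictly excluded, but nothing here suggests it.

The remaining light reaches the cones, whose signals are compared in the retina and brain. Screening removes macular disease and most congenital red-green defects, while inherited tritan defects, which Ishihara plates miss, are too rare to explain a group difference. Perception then becomes cap order, where carelessness could add errors. Those would scatter around the hue circle, however, whereas this excess is mostly blue-yellow. Finally, blind scoring converts the order into a total without favouring either group.

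The figure to report is an exposure-associated excess of about 50 total error points, 100 versus 50, predominantly blue-yellow, with a confidence interval from the individual scores. Because these scores are skewed, an age-adjusted analysis of their square roots should accompany it and should leave the deficit largely intact. A neural origin is the likeliest reading, although the test cannot distinguish retinal from later damage.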